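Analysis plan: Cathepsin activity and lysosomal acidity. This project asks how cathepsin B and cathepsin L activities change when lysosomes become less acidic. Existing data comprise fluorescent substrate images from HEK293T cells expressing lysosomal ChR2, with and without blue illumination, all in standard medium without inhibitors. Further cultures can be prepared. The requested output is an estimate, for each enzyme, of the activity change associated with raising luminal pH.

Conditions will be classified by measured pH direction before any enzyme comparison. The ChR2 images will not serve as the raised-pH group, because proton permeability does not predict the net effect. ChR2 lowers lysosomal pH while V-ATPase operates and raises it only when that pump is inhibited.

The primary comparison will use new cultures expressing lysosomal NpHR3.0, a chloride pump, stimulated at 594 nm. Parallel cultures will carry lysosomal pHluorin, read with dim 488 nm excitation. We will calculate F/F0 as background-subtracted fluorescence divided by its prestimulation value. An experiment will qualify if F/F0 rises over one to three minutes while equally illuminated tag-and-reporter controls stay flat. We will check again at the enzyme measurement time, since the duration of the shift is unknown and the evidence for its direction is limited.

For each independent experiment, we will divide the light-to-dark substrate signal ratio in NpHR3.0 cells by that in controls. Cathepsins B and L will be reported separately because they can respond oppositely. Effects will be attributed to NpHR3.0 activation with confirmed alkalinisation, since chloride and voltage may also contribute.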